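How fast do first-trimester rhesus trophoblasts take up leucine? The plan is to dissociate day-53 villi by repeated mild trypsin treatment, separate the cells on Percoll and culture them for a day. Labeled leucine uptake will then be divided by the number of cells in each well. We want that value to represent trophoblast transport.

Cultures from digestion rounds 1–3 contain roughly 40% cytokeratin 7-positive, vimentin-negative trophoblasts, while those from rounds 4–8 exceed 90%. Call that fraction f. If these cells transport at rate T and the others average U, uptake per cell is fT + (1 − f)U.

The error, (1 − f)(U − T), shrinks as f rises. Stopping early lowers f without avoiding stroma, which is about 1% in either culture. Cytokeratin alone cannot measure f, because about half the early cells carry both markers. Therefore, digest eight times, stain for both, and assay the last five harvests pooled.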